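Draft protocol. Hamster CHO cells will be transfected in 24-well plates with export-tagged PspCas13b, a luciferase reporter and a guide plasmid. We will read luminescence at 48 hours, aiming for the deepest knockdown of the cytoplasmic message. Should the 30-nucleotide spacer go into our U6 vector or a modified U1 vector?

Comments. One working part is made in one compartment and needed in another. Such parts can stall on the way and seem feeble. In darkened leaf cells, for instance, a chloroplast membrane protein can be made yet remain in the organelle's fluid.

Here the traveller is the guide. In human cells, U6 guides stay mostly nuclear despite the protein's export tag, weakening knockdown, while U1 guides are capped and exported. Hamster cells probably behave likewise, so choose U1 and check.

1. Use about 400 bp of human U1 promoter, starting transcription on adenosine.
2. Replace the whole snRNA, including the Sm site and stem-loop 4, with spacer then direct repeat.
3. Retain the native downstream region and 3′ box.
4. Compare with U6 once, using identical spacers and separate non-targeting controls.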